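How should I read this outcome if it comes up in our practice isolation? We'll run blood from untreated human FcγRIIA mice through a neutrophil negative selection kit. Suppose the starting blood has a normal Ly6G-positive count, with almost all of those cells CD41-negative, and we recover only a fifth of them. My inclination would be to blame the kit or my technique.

That would be the right reading. In these mice, low yield warrants a trial of platelet depletion when platelet-bound neutrophils are common, since selection may discard them. Your starting neutrophils would be almost all CD41-negative, so there would be far too few aggregates to explain losing four cells in five.

Keep the donors untreated. Check the antibody and bead amounts, incubation times, magnet step and transfers, then repeat the isolation, counting Ly6G-positive cells at each stage to find the loss.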